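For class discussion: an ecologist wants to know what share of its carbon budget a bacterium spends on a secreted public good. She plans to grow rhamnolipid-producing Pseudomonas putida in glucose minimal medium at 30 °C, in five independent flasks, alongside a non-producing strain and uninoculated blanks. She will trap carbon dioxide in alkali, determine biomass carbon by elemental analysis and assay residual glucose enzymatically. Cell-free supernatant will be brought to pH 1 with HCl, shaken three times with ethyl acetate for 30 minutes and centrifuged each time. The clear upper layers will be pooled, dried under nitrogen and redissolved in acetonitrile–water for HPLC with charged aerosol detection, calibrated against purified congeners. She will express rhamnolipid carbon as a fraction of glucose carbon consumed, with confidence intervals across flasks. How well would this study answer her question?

Her answer is a ratio, so we need to account for the carbon on both sides of it. Glucose can become cells, carbon dioxide, rhamnolipid or other dissolved products. Pseudomonas putida readily oxidises glucose in the periplasm and releases gluconate and 2-ketogluconate. Her enzymatic assay would count that glucose as consumed although its carbon remains in the medium. This could make the investment look small, particularly at an early harvest. However, she measures biomass and carbon dioxide too, so a substantial pool would show up as a gap in her balance, and she can also compare rhamnolipid against the carbon actually recovered.

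Now we take the rhamnolipid out of the flask. Some may stay on cells or in foam, although the freely released material is a reasonable definition of a public good. Acidification protonates its carboxyl group and favours transfer into ethyl acetate. A pH of 1 is harsher than necessary, and the molecule has ester and glycosidic bonds, but extensive hydrolysis is unlikely without heating. Drying should not evaporate it, and calibration with purified congeners handles differences in detector response.

The less certain step is collecting only the clear upper layers. Rhamnolipid is a surfactant, and acidified supernatant can form a film of precipitated protein and emulsion between the phases. Product held there would be discarded. Three extractions with centrifugation should reduce that loss considerably, but nothing measures what remains. Standards injected directly bypass extraction, the non-producer has no product to lose, and all five flasks could share the same bias. Because rhamnolipid may be a small part of total carbon, even a large proportional loss could hide within an apparently good balance.

I am fairly confident that the design can answer her question for these growth conditions, with a remaining risk of underestimation. I would add one precaution: spike known amounts of the congeners into non-producer supernatant before acidification, carry them through the entire procedure, and correct for the measured recovery.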